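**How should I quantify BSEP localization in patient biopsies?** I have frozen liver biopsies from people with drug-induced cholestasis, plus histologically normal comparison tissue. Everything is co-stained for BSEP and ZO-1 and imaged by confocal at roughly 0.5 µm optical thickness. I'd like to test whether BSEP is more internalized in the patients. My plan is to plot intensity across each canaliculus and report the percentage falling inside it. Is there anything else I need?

I would change the readout to junctional BSEP over nearby cytoplasmic BSEP. Your percentage includes the middle of the canaliculus, where your slice might hit transporter-rich microvilli or just bile space. Even a healthy canaliculus can look empty there, which is probably why such percentages can miss real retrieval. Dividing the middle by the cytoplasm shares the weakness.

Pick perpendicular crossings by looking only at ZO-1. You want two clearly separated peaks, no more than 15% apart in height, with a deep trough and flat tails. Those peaks tell you where membrane is in focus.

Center a 0.5 µm window on each and call their combined BSEP signal M. Do the same for the next 0.5 µm outward (N) and for 1 µm farther into each cell (F). Skip the middle and report **M/(N + F)**, using one average per patient. Lower means more internalized.

This comes from rat work, and the lumen explanation hasn't been tested. Adjust the acceptable peak spacing for your biopsies, check that normal samples agree, and validate on tissue with established retrieval.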